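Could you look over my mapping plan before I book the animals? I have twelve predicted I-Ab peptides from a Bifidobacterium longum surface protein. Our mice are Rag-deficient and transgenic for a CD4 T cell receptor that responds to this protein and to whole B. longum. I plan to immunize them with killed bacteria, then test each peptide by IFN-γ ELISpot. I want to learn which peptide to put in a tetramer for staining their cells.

A hasty verdict would reject your plan as insensitive and add peptide immunizations that you do not need. That concern applies to polyclonal mice, where bacterial priming probably spreads the response thinly over many epitopes. There, you would expand rare cells with peptide and recall with killed bacteria. Your mice carry a single receptor, so essentially every CD4 cell shares the target, and its response to whole bacteria already establishes natural processing.

Go ahead with bacterial immunization. Purify CD4 cells from spleen and draining nodes, and plate a dilution series with irradiated naive splenocytes, because abundant responders can merge into uncountable spots. Test each peptide at 25 µg/mL, with medium, irrelevant peptide, killed bacteria and ConA as controls. Subtract the medium counts and confirm any hit by peptide titration.

If bacteria stimulate the cells but no peptide does, suspect that your predictions missed the epitope. Otherwise, check the hit for a strong second binding register, make the tetramer, and confirm that it stains your transgenic cells but not cells of unrelated specificity.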